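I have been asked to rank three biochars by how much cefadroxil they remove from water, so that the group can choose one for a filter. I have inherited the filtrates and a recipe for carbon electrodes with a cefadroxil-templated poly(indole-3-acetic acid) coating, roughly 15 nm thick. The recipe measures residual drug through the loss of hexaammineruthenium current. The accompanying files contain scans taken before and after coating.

These readings arise when bound drug further obstructs a film that already limits the probe's reaction. The relevant film is the emptied one, which is more porous and may be only half as thick. Hexaammineruthenium could be blocked after coating yet scarcely hindered after extraction. Drug-rich filtrates would then give little drop, and I might call all three biochars excellent.

So I need to settle the probe before ranking anything. I will try 10 mM ferricyanide in phosphate at pH 7.4, which this anionic coating should continue to impede. That expectation comes from a different template, so I will check both probes on bare, coated, extracted and rebound electrodes, alongside non-imprinted ones.

I want an extracted peak, I₀, that recovers only partway. With I as the rebound peak, I will choose by S = (I₀ − I)/I₀ and its lead over the control.

Then I can calibrate S against log concentration on fresh films, check blanks and spikes in each biochar's leachate, and calculate removal as 1 − C/C₀, where C is the residual concentration and C₀ the starting concentration.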